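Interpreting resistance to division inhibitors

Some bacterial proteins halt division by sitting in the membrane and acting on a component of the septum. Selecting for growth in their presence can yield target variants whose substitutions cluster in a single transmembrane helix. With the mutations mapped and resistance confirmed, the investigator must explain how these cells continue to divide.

The customary test is a full-length two-hybrid assay, but its signal can look unchanged even when septal recruitment is abolished. Therefore, image fluorescent inhibitor and a separate ring marker in native-locus mutants, checking that the fusion remains intact and equally abundant. Next, retest binding with just the segment sufficient for localization, provided it is stable. Rings lacking inhibitor, weakened segment binding and normal cell length without inhibitor together indicate impaired recruitment. Reserve hyperactivation or tolerance for mutants that still recruit or are short. How often the customary test misleads remains unknown.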